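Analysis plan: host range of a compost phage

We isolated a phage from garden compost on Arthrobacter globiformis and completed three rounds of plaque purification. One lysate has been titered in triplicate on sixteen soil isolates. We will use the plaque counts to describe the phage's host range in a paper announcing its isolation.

Because repeated picking can carry two unrelated phages along, we will attribute the counts to the lysate until its purity is independently checked. We will assemble reads from that same tube de novo, examine every well-covered contig, and plot capsid and whole-tail measurements from electron micrographs before averaging. Should two genomes and two well-separated tail classes emerge, we will pair them provisionally by comparing the tail length ratio with the tape measure gene length ratio. We will then attempt separation on different hosts, verify each new stock and repeat the panel.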